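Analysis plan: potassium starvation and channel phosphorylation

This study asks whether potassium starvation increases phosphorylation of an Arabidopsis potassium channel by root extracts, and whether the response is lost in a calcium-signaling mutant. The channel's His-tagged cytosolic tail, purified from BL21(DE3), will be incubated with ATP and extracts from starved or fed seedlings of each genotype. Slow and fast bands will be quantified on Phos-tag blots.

Because bacteria can phosphorylate even a kinase-free fragment, endpoint shifts may overstate what root extracts contribute. Evidence for this is sparse, so we will first test our stock for a phosphatase-sensitive Phos-tag band. If one appears, we will treat the batch with untagged alkaline phosphatase, remove that enzyme by Ni-NTA repurification, and recheck. All reactions will use one batch and have matched time-zero samples. We will score slow/(slow + fast) at the end minus the same fraction at time zero, then compare starved and fed gains within each genotype on one gel.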